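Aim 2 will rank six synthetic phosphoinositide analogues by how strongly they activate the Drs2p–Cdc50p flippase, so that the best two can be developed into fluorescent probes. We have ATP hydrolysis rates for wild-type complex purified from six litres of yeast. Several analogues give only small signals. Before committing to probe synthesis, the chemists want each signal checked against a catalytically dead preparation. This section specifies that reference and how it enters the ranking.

The reference will be E342Q, which blocks dephosphorylation but purifies with Cdc50p at wild-type levels. We will avoid D560N, because changing the phosphorylated aspartate sharply lowers expression, and hence yield, of both subunits. Contaminants accompanying the complex would also be depleted, so their activity could be credited to Drs2p.

The size of that shortfall is not established, and we will check our own reference by blotting both subunits in eluates from equal culture volumes. Keeping phosphatidylserine present, we will rank analogues by the rate with analogue minus the rate without, accepting only responses absent from E342Q.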